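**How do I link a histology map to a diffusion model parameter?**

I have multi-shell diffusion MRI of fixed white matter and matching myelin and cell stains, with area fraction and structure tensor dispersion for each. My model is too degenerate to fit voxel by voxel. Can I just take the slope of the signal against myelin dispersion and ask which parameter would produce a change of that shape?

**Best answer**

Each voxel's signal reflects both how many axons it holds and how they are arranged, and anatomy often ties these together, with myelin thinning out where fibres diverge. Either change reduces anisotropy. Only the change in amount moves the spherical mean, so a little density leaking into your slope can yield a confident diagnosis of extra-axonal space displacing axons.

The fix is multiple regression. Use the per-shell l=0 and l=2 invariants as responses, and enter all your centred stain measures together with an intercept. Your pattern Δy is the dispersion coefficient times that measure's 0.1th to 99.9th percentile span. Bootstrapping voxels gives its covariance C.

For the matching, perturb some 20,000 simulated tissues, moving fractions in opposing pairs, to learn each candidate's derivative mean μ and covariance Σ at your baseline. Integrate the likelihood N(Δy; aμ, a²Σ + C) over signed a, then normalise.

Always plot the fit, because something wins even when nothing matches. This has not been widely validated, so run your single-predictor version too. Disagreement tells you the metrics share variance.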